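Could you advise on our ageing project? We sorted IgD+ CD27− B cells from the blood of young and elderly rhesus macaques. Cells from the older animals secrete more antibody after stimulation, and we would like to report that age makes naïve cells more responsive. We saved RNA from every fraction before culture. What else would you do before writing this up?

Sequence receptors from that RNA, because extra memory cells could explain your result and restaining the sorting markers cannot expose them. Count mutations against each animal's germline alleles, expecting essentially unmutated IgM/IgD. If contamination tracks age, test whether your effect survives adjustment.

Human evidence is mixed, so check rather than assume. Computational CITE-seq gates can admit roughly 30% memory cells, varying with disease, while fluorescence sorts look inexplicably cleaner.

Consider CD20, CD21 and CD24 gates only if you find contamination. They waste cells, rest on human computational work, and can leave groups confounded.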